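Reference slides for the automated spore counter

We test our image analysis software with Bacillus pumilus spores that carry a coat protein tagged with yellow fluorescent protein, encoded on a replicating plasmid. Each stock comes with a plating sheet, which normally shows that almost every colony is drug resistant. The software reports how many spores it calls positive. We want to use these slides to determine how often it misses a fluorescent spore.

1. Do not treat the stock as fully positive. Plasmid fusions can leave many spores dark even above 99% marker retention, because resistance does not guarantee expression or assembly. The software would be blamed for correct negative calls.

2. Make the reference strain by integrating a single copy at a neutral locus, with the native promoter and ribosome binding site. Labeling should be dimmer but more uniform, around nine in ten spores or better.

3. Outline a few hundred spores in brightfield, then score them manually against an untagged control. This keeps dark spores in the total, n.

4. Record p = fluorescent spores / n and standard error sqrt(p(1 − p)/n) for each independent batch. The expectation above comes from exosporium proteins in one species, so this coat fusion needs its own measurement.

5. Divide the number of manually confirmed positives that the software misses by all manually confirmed positives. This gives the miss rate without counting unlabeled spores as errors, and it also works for remaining plasmid stocks.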